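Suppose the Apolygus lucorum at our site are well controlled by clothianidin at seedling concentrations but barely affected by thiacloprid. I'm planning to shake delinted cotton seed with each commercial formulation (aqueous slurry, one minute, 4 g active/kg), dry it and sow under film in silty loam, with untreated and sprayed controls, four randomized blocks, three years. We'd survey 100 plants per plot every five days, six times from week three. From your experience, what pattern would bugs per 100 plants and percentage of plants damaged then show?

A neonicotinoid coating dissolves into the soil around the seed, enters the roots and travels in the xylem to the leaves, so the bugs are dosed as they feed. Protection then fades over several weeks as the plant grows and the compound breaks down.

Could the coating thin the stand and skew the comparison? It would take substantial gaps to change how many bugs gather on each plant. But 4 g/kg is an ordinary cotton rate, and a minute in commercial slurry followed by drying is gentle, so I'd expect normal emergence.

Clothianidin plots should therefore have clearly fewer bugs per 100 plants and a lower percentage of damaged plants, while thiacloprid plots track the untreated ones, with both measures rising as bugs arrive. Your surveys span about days 21 to 46, so clothianidin's control should be strongest early and probably weaken towards the end. An effective spray should give dips and rebounds in numbers, with damage responding more slowly. Bug pressure will vary between years, but clothianidin should keep its lead over thiacloprid.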